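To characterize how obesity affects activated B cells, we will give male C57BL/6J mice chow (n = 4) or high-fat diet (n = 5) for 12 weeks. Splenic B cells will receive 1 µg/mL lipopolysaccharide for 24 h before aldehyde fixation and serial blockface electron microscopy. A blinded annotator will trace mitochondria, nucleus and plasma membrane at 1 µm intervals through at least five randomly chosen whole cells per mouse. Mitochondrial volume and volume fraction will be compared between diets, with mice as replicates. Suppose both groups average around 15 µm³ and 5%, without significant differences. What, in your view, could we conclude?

I first wonder whether tracing every 1 µm is too coarse, since mitochondria are often thinner than that. A volume of 15 µm³ at 5% implies a cell of about 300 µm³, roughly 8 µm across, giving eight or so sections. Individual mitochondria will be missed, but summed profile area multiplied by spacing still estimates total volume without bias if the starting plane is effectively random. Dozens of profiles per cell should keep that error modest.

Could cell size confuse the comparison? Larger cells could hold more mitochondria without being richer in them. Here, though, both absolute volume and volume fraction agree, which implies similar average cell sizes, and the membrane tracings let me check that directly.

I would conclude that 12 weeks of high-fat feeding produced no detectable change in mitochondrial volume or volume fraction in these male mice's splenic B cells after 24 hours of lipopolysaccharide. That argues against a large effect, with the confidence interval across mice showing how much of a smaller one remains possible. I would not extend it to resting cells, respiration or network shape, which these measurements do not assess.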